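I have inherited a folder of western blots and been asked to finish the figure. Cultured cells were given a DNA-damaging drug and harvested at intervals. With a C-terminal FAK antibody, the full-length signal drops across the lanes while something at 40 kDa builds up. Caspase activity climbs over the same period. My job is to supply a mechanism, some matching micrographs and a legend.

It is tempting to draw an arrow from the upper band to the lower one. However, DNA damage can induce FAK-related non-kinase (FRNK), which has its own promoter and matches FAK's C-terminal end. New FRNK plus unrelated FAK loss would give these same blots. Only some lines respond that way, and real cleavage also occurs, so I have to test ours.

I will map our epitope against the locus and its internal promoter, then pick a time with a clear band. Next I will add QVD-OPh and verify that caspases are blocked. FRNK should persist.

My most important experiment is to treat cells that have no full-length FAK. I must check the allele, since I need an upstream disruption that spares the FRNK unit. A band appearing there cannot be a FAK fragment. Cleavage-site mutants can wait, because endogenous FRNK would turn up beside any of them.

I will also give 0.2 µg/mL actinomycin D or 5 µg/mL cycloheximide with the drug. Either should suppress FRNK, though their effects on apoptosis make this only supporting evidence. By RT-PCR, induction should raise FRNK's unique noncoding first exon and a shared region while a FAK-only region stays level. Deleting the FRNK-specific noncoding region should then remove the band and preserve FAK.

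FAK's decline needs its own explanation. Protection by E64d and overlap with LAMP2 would suggest lysosomes, although E64d inhibits calpains too. I can probe the induction with Nrf2 knockdown, expecting only partial suppression.

For the micrographs, I will combine C-terminal, kinase-region and paxillin antibodies, because C-terminal staining alone would hide FRNK replacing FAK at adhesions. For now, my legend will describe a 40 kDa C-terminal immunoreactive band consistent with induced FRNK, and list FAK loss and caspase activation as concurrent findings.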